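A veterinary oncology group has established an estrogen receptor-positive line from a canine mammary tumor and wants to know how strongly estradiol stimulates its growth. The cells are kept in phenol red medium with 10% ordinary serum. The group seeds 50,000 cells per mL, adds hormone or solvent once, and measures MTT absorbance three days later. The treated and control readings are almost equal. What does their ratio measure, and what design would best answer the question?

Begin with the signal. Blank-corrected absorbance is roughly proportional to cell number. If controls grow at average rate g and estradiol adds an average increment d, then after time t:

R = (treated − blank)/(vehicle − blank) ≈ exp((g + d)t)/exp(gt) = exp(dt).

A ratio near one means that d was small in those wells. Receptor saturation could do this, but 10% serum contributes only about 7 pM estradiol, and phenol red adds little activity.

Next, consider what the cells contribute. Human breast cancer cells appear to release unidentified factors that raise g and reduce d. With N cells secreting at rate s into volume V, their concentration after time T in the same medium is roughly sNT/V, and higher as the cells multiply. Hormone dose does not appear in this expression, so re-dosing removes nothing. Topping up dilutes only modestly. Sparse seeding lowers N, and complete replacement resets T to zero. The procedure follows from this.

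1. Seed near 10,000 cells/mL and allow overnight attachment.
2. Add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium to give 1 nM. Prepare a solvent-matched control.
3. Remove essentially all the seeding medium and immediately add these preparations.
4. Repeat the full exchange every 24 hours in both groups.
5. Calculate R using vehicle wells on the same schedule, and confirm it with counts.

The evidence comes from a few human lines and subclones in one laboratory, so it may not extend to dog cells. Compare daily replacement with unchanged medium at two densities, with a midway and a final reading, and choose conditions that sustain R below confluence. Controls may grow more slowly with replacement, so inspect them for aspiration losses. To test the explanation, include one-fifth volume of filtered three-day conditioned medium at each change. A smaller R than with fresh medium alone supports it.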